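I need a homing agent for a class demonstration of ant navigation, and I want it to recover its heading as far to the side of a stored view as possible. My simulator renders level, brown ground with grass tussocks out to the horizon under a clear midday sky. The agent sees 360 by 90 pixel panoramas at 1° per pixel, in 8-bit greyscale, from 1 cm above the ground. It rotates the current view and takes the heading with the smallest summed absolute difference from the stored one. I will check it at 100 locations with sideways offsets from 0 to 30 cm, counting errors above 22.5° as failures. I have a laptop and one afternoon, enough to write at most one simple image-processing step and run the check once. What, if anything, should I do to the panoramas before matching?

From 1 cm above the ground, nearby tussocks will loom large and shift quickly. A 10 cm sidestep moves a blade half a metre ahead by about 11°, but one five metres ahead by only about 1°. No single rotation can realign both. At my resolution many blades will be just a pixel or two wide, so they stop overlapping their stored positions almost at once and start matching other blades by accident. Would merging the blades by blurring be enough? Probably not, because a nearby tussock shifts as a whole, and its outline would still point to the wrong heading. My reliable cues are far away, so what matters is whether anything drowns them out.

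The sky could do that. At midday it should be far brighter than the vegetation, so every pixel that switches between sky and grass adds a large penalty. Most such pixels belong to close tussocks, which look tall and move quickly. There is a real risk that the smallest sum will come from following those tussocks, even though the fainter distant pattern is then misaligned. Against fairly dark grass, a black sky would shrink that penalty without sacrificing any detail in the terrain.

I will zero the sky pixels in both the stored and current panoramas and retain all other grey levels. A quick look at one processed image will show whether the mask has spared the terrain and whether the skyline contrast has actually fallen. Then I will run the 100 locations.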